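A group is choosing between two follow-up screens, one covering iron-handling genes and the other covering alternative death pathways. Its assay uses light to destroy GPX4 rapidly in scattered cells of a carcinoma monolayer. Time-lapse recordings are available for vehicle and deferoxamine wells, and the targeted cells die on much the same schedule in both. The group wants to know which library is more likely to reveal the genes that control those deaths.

Survival under a chelator reflects only the iron that the chelator can reach in time. Deferoxamine acts mainly outside cells, so after abrupt GPX4 loss it may spare bystanders yet leave targeted cells dying, even with hours of pretreatment. These recordings therefore cannot justify rejecting the iron library.

Before choosing, repeat the assay with 100 µM 2,2′-bipyridyl, which crosses membranes, against matched 0.1% DMSO. Begin treatment roughly 30–60 minutes ahead of illumination and maintain it throughout. Identify the targeted cells while their tag is still visible, and calculate the area under their death curve separately from that of bystanders.

A clear reduction favors the iron library, provided GPX4 is still degraded and pretreatment with 3–5 µM ferrostatin-1 also protects. The latter check matters because bipyridyl binds several metals. Unilluminated bipyridyl wells reveal drug toxicity, while an illuminated construct without the degron reveals phototoxicity.

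The difference between these chelators has narrow support, and laboratories do not all agree. Retain a deferoxamine arm to test it locally before funding either screen.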